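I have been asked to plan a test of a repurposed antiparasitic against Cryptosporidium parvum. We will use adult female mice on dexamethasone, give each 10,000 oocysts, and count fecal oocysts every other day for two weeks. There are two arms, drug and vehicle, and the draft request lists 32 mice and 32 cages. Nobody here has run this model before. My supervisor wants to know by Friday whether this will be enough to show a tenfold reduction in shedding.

I can see why the draft gives every mouse a cage, since that prevents cross-infection and makes each animal independent. But dexamethasone-treated adults living alone can develop much weaker infections. I should expect a little over half to shed, against nearly all in groups of four, with counts several-fold to tens of times lower. My controls might leave the drug almost nothing to reduce.

So I will house four per cage throughout. I cannot assume pairs would do as well. I will order one shipment, because gut microbiota vary between lots, and randomize whole cages, giving four per arm.

I can still get individual samples by marking each mouse and standing it in a clean beaker for about ten minutes. Every animal needs repeated sampling, as cagemates can differ enormously.

Is 32 enough? I need a pilot, housed in fours, to estimate shedding and variance. Until then I will assume 90–95% shed. I will multiply the sample size for independent mice by 1 + (m − 1)ρ, where m is four and ρ is the within-cage correlation. If I needed 12 independent mice per arm, correlations of 0.1, 0.3 and 0.5 would call for four, six and eight cages per arm. Any shortfall means adding cages.

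For analysis, I will average each mouse's counts over time, keep nonshedders, and model log(mean + 1) with a random cage effect. Before judging the drug, I will confirm that controls shed as often and as heavily as planned, and check some slides, including negatives, against quantitative PCR. My report will state the housing and any deaths or separations.

The evidence for the housing effect is thin, and its cause is unknown. On Friday I will propose cages of four, with the final number to follow from our pilot.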